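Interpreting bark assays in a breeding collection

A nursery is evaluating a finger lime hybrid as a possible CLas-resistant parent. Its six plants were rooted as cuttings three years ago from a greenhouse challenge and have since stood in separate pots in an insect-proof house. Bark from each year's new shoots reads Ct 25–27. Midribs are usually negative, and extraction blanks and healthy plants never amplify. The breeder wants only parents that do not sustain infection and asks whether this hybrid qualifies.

These plants have lived on their own roots for three years. That matters because stem results are doubtful chiefly when a scion remains joined to an infected rootstock or inoculum graft. Such tissue can probably keep supplying bacteria, whose DNA registers whether or not they multiply in the scion. In that arrangement, the verdict must wait for leaves, forced regrowth, and transmission tests.

Here nothing is attached that could supply them. DNA left in the original cutting would be diluted by growth, so it cannot reasonably explain a strong, steady signal in each year's new wood. The clean controls argue against contamination, and negative midribs do not cancel the finding, because CLas is unevenly distributed within plants.

The assay should therefore be read in the ordinary way. Check the amplification curves, apply the usual positive cutoff of about Ct 34, and record the plants as persistently infected. The hybrid fails the breeder's criterion and comes off the parent list. There is no need to wait for graft transmission results before making that decision.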